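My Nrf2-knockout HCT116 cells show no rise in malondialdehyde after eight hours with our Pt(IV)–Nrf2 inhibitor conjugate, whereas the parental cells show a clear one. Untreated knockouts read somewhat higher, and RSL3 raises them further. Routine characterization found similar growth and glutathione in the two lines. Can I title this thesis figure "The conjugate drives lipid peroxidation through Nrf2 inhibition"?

For now, title it "The peroxidation response is absent in Nrf2-knockout cells." Losing Nrf2 may also slow the reduction that frees both payloads. Your normal glutathione does not exclude this, since at least one Pt(IV) compound is reduced mainly by protein cysteines in cells. Higher resting peroxidation can coexist with slow release, and RSL3 merely shows that the signal can climb.

The experiment that could earn your title compares the drug's fate in both lines. At eight hours and several other times, measure total platinum by ICP-MS, then intact conjugate and released inhibitor by LC-MS. Matching uptake and release would support Nrf2 dependence. Matching uptake with less release would indicate an activation defect.

Alongside, repeat the malondialdehyde assay with vehicle and equimolar conjugate, cisplatin, inhibitor, and cisplatin plus inhibitor. Cisplatin skips reduction, so a knockout that responds to it but ignores the conjugate suggests a delivery problem.

Your conjugate may prove unaffected, as published results on glutathione's role are mixed. To check that role, repeat the uptake and release measurements in parental cells given buthionine sulfoximine.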